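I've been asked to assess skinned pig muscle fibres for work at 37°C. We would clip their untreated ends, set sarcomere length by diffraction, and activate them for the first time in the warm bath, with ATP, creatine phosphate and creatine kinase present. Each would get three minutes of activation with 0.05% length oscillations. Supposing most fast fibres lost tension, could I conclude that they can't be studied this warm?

Fuel exhaustion is the obvious worry, but the bath regenerates ATP. What bothers me more is that I'd be assigning a limit to a material after holding it in just one way. A failure belongs to the specimen and its handling together, and the outcome alone can't say which to blame. Here, tearing at the clips could pass for heat damage. I might underrate the fibres and commit the project to a cold bath for nothing. All I could conclude is that they fail under this protocol.

Human fast IIA fibres have a reputation for heat fragility, yet it appears to depend on procedure, probably on end attachment and imposed movement. Suitably prepared, they withstand about three minutes of maximal activation at 37°C, much as slow fibres do, with only about 5% excluded. For pig, that's a reason to check.

So I'll run a batch with both ends glutaraldehyde-fixed and fresh T-clips on the fixed regions. I'll activate once at 15°C, relax, reset sarcomere length, and warm in relaxing solution over 1–2 minutes, keeping the oscillations at 0.05%. If handling is the trouble, far fewer should lose over 10% of their tension.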